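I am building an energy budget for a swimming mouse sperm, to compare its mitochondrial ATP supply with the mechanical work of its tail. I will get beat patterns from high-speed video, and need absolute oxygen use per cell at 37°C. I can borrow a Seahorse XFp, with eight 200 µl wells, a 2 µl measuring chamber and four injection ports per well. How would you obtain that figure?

You need to know how many individuals produce a collective signal, and your instrument isolates only some of them. In any measurement of that kind, the population that counts is the one inside the sensed space. Including the rest dilutes the answer by the ratio of the two volumes.

For you that ratio is 100. Dividing by all the sperm in a well would erase about 99% of the calculated mitochondrial supply, and you might conclude that glycolysis must pay for nearly all the swimming. Tethering would keep cells under the sensor, but would change the movement you are modelling.

Leave them free, at about 8 × 10⁶ per uncoated well. Mouse sperm respire steadily at this concentration, because the oxygen drawn down in a three-minute reading comes back during two minutes of mixing and one of waiting. Average cycles three to six, and subtract what remains after rotenone plus antimycin A, at 1 µM each.

Then mix each well and count 10 µl, allowing for the volume injected. The calculation assumes even dispersion, so settling would push your estimate upward. The figure for your budget is the corrected rate divided by the sperm in 2 µl, roughly 80,000 cells.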